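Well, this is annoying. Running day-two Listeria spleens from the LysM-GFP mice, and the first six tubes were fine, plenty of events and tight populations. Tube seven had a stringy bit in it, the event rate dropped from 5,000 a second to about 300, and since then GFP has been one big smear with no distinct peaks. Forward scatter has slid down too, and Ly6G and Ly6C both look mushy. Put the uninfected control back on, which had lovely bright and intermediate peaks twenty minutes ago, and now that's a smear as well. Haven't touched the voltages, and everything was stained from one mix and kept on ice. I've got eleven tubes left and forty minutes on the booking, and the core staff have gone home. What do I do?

Tube seven has almost certainly left a partial clog. Your samples should be fine.

1. Remove the tube and prime twice, or run the unclog cycle.
2. Run 10% bleach on high for five minutes, then water for five.
3. Meanwhile, filter tube seven and everything remaining through 35 to 40 micron mesh.
4. Rerun the control. If it's still smeared, check sheath and waste levels, bleed air from the sheath filter and prime again.
5. Once the peaks return, run priority tubes first, allowing about 90 seconds each, and repeat anything recorded since the clog.

If it isn't clear within twenty minutes, fix everything, including the control, in 2% methanol-free formaldehyde for twenty minutes. Wash, refrigerate in the dark for tomorrow, and email the core. GFP may dim slightly.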